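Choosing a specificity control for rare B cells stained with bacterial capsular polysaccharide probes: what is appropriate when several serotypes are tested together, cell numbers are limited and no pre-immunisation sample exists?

I would use competition with unlabelled polysaccharide, alongside dual-colour labelling of each serotype. Preincubate one aliquot with a pool of all the serotypes, at 50 to 100 times each probe's concentration, for 30 minutes on ice, then add the probes without washing. Specific events should largely disappear. Pooling costs only one extra tube, and none of this needs a baseline sample.

A pooled block cannot prove serotype specificity, so establish that once in a well-stocked vaccinated donor or on antibody-coated beads. Each polysaccharide should block its own probe and spare unrelated ones. In study samples, the serotypes then control for each other: count cells positive for only their assigned colour pair and exclude those binding several unrelated probes, but analyse related serotypes separately because they may truly cross-react.

If cells are too scarce to split, keep the whole sample for staining, include biotin-quenched streptavidin in a spare colour as a decoy, and run the competition on a reference donor in each batch. Compare event counts as well as percentages, since a fall from five events to one means little.

Unvaccinated donors help to estimate background, but carriage means they are not true negatives, and fluorescence-minus-one controls only show spectral spread. For pneumococcal probes, add cell wall polysaccharide absorbent to every tube, or antibodies to this shared contaminant will look specific and be competed away too. Sialylated group B Streptococcus probes can bind some B cells, apparently through Siglecs, and this binding passes dual-colour and decoy gates and may also be competed away. For these, pre-block with 10 µg/mL anti-Siglec-9, checking once in your reference donor that multi-serotype binders fall while single-serotype cells persist.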